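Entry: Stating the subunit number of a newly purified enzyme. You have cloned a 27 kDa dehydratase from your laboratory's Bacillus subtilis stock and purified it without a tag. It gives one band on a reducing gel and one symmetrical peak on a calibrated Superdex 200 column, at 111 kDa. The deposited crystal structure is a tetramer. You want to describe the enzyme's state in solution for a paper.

Treat the tetramer as provisional. Elution depends on hydrodynamic size, and calibration alone can be off by about a quarter. The column also dilutes the sample and merges rapidly exchanging species. A compact or dissociating 162 kDa hexamer could therefore elute here. The first four steps matter most.

1. Align your clone's sequence with that of the crystallised protein, looking especially at cysteines. One cysteine that differs between strains can change the assembly. This may be uncommon, but it is cheap to check.

2. Run SDS-PAGE with and without reductant, since your reducing gel would hide disulfides. A 54 kDa band that disappears on reduction could be a building block of something larger. If you see it, compare native masses with and without DTT, or replace the cysteine.

3. Weigh the individual species, preferably in two ways. Native mass spectrometry covers roughly 0.2–40 µM, needs volatile buffer and gives only relative abundances. Mass photometry works near 100 nM in most buffers but would miss your monomer. Multi-angle light scattering is independent of shape but averages unresolved species.

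4. Vary the concentration and the time after dilution. Shifting proportions indicate equilibrium, and for dimerisation you can fit Kd = [monomer]²/[dimer]. Fixed proportions of coexisting species suggest covalent or kinetic trapping.

5. If you collect small-angle X-ray scattering data, fit the whole curve as a mixture, including assemblies absent from the crystal. Forward scattering gives only an average and inherits concentration errors.

6. Use AlphaFold Multimer only for candidates. Try several copy numbers and inspect models with ipTM above 0.85 for clashes or incomplete symmetry. It can miss hexamers and cysteine effects.

Confirm that the methods agree at comparable concentrations, then report each species with its concentration, buffer, redox state and sequence variant. Until then, write "apparent mass 111 kDa".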